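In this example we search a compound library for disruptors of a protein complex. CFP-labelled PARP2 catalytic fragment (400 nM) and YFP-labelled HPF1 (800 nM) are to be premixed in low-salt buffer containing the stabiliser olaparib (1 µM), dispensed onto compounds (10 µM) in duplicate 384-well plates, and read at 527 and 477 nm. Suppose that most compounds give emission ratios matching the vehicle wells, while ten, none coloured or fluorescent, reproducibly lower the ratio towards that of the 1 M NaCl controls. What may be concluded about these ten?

When HPF1 binds the PARP2 fragment, CFP and YFP come close enough for energy transfer, raising emission at 527 nm relative to 477 nm. High salt separates the proteins, so the vehicle and 1 M NaCl wells define the bound and dissociated ends of the scale.

Olaparib sits in the PARP2 active site, beside the surface where HPF1 docks, so it is reasonable to ask whether it blocks the very interaction being measured. If it did, the vehicle wells would already read near the salt controls, leaving no signal for a compound to remove. Instead there is a gap wide enough to reveal reproducible decreases. This fits olaparib's role as a stabiliser, occupying the nicotinamide pocket while HPF1 binds alongside. It is also present at the same concentration in vehicle and compound wells, so it cannot by itself make ten compounds differ from the rest.

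The unchanged ratios for most of the library show that dispensing and compound addition do not generally disturb the assay. Taking a ratio largely cancels small volume differences, and agreement between duplicate plates makes stray well errors unlikely. Because none of the ten is coloured or fluorescent, absorption of the emitted light or added emission from the compound is also an unlikely explanation. The straightforward reading is that less PARP2 is bound to HPF1 in those wells.

The ten may therefore be called reproducible primary hits that, at 10 µM, appear to disrupt the olaparib-stabilised PARP2–HPF1 complex. As with any single-concentration screen, potency and mechanism come next, and all ten merit dose-response measurements and confirmation in an independent binding assay.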